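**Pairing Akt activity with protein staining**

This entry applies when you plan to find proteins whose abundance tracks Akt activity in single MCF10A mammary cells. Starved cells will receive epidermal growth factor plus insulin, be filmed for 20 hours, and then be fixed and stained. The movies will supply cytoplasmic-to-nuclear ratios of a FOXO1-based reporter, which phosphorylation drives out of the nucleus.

1. Remove at least the first hour from every trace. In starved MCF10A cells under this stimulus, the reporter gains Akt specificity only after about an hour, so correlations with the opening response cannot be credited to Akt alone.
2. Titrate two Akt inhibitors, MK2206 and ipatasertib, in separate wells beside vehicle controls. The period in which each suppresses the response is the one you can interpret.
3. Take each cell's median ratio within that period, preferably after eight hours to avoid possible saturation.
4. Correlate the stains with those medians.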